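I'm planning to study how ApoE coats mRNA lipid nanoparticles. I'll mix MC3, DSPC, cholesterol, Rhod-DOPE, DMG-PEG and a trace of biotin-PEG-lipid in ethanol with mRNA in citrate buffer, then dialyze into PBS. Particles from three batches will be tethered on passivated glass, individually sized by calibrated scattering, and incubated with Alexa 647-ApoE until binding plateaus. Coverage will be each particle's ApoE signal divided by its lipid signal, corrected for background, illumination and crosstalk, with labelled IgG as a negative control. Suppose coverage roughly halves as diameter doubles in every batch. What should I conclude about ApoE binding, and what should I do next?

A ratio that halves when diameter doubles is exactly what you would get by dividing a surface signal by a volume signal. ApoE binds the outside, so at constant density its signal grows with diameter squared. An MC3 particle has a lipid-filled interior, and if Rhod-DOPE is distributed through it, the lipid signal grows with diameter cubed. Doubling the diameter then gives four times the ApoE and eight times the rhodamine, with no change in coating. Lipid fluorescence is a fair proxy for area in a single-bilayer vesicle, but it need not be here.

I cannot be sure where your Rhod-DOPE sits, since a phospholipid probe may be enriched at the surface. A real preference for small particles is also possible if curvature or PEG and DSPC density vary with size. Still, your supposed result matches the geometric prediction closely enough to make that the leading explanation.

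The other candidates fit less well. Waiting for a plateau makes slower binding to large particles unlikely, your corrections address illumination and crosstalk, and low IgG binding would argue against general stickiness. Energy transfer from rhodamine to Alexa 647 could distort the ratio, but has no obvious reason to produce this particular scaling. Agreement across three batches does not settle the matter, because all three share the same geometry.

You should not yet conclude that ApoE coats small particles more densely. Reanalyse the same data with coverage defined as ApoE signal divided by surface area, calculated as π times the square of the scattering diameter. Also plot rhodamine against diameter on logarithmic axes, where a slope near three indicates volume labelling and a slope near two indicates surface labelling. If ApoE per area is flat, coating density is independent of size over your range. Only if it still falls do you have a size preference worth pursuing.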